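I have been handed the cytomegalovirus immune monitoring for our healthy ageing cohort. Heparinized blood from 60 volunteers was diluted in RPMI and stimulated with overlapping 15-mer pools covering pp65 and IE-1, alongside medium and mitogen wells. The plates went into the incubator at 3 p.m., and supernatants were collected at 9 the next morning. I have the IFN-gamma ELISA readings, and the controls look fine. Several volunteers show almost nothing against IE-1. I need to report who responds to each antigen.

These cultures ran for only 18 hours. Had they lasted a week, I would want recombinant protein, because peptides can give little or no IFN-gamma in long whole blood cultures, probably through degradation. That evidence is preliminary and varies between labs, so I would first compare both formats overnight and at day 7. But peptides work well overnight, and nothing here needs changing. I will subtract each volunteer's medium value, apply our usual threshold, and report the low IE-1 readings as no detectable response in an assay that favors circulating effector cells.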